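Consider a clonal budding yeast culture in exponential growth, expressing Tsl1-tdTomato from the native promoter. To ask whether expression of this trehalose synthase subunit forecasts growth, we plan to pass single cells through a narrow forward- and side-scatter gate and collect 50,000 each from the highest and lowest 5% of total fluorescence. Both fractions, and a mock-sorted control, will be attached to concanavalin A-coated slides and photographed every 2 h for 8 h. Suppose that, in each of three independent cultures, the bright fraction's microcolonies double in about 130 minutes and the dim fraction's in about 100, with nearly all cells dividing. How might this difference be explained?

My first question is what separates these fractions besides Tsl1 concentration. Total fluorescence rises with cell size, so I could be comparing large cells with small ones. However, both pass through the same narrow scatter gate. Scatter is an imperfect measure of volume, but the remaining size spread should be modest beside the brightness difference between the extreme tails. A small difference in starting size would also mainly shift the growth curve, rather than lengthen doubling by 30% over several generations. Sorting and attachment are shared, and nearly all cells divide, so dead cells don't explain it either.

I also wonder about causal direction. Slow cells dilute tdTomato less and give it longer to mature, so slow growth itself adds brightness. That could contribute appreciably, but it limits the mechanism I can claim without undoing the forecast.

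My reading is that the clonal culture contains cells in different, partly heritable physiological states, and high Tsl1 marks a slower one, growing at about 77% of the dim fraction's rate. The likeliest basis is variation in growth and stress signalling, such as lower PKA activity with higher Msn2/4 activity, which both induces TSL1 and accompanies slower growth. Tsl1 fluorescence therefore forecasts growth, although showing that Tsl1 causes the slowing would require manipulating its level.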